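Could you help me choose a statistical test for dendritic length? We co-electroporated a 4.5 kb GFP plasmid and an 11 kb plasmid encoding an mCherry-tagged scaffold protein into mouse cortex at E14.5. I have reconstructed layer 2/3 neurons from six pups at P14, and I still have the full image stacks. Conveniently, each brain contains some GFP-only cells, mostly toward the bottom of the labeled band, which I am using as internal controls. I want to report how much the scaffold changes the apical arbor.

Fix the control group before choosing a test, because your GFP-only cells are probably older neurons. A small plasmid seems to penetrate farther from the ventricle, reaching cells that are born earlier and settle deeper. A large one mostly reaches cells at the ventricular surface, whose later-born progeny settle superficially. Apical arbors vary with soma depth, so your groups could differ even if the scaffold did nothing.

1. Measure each soma's distance from the pia and compare the groups within each pup. A shift of a few tens of micrometers could come from delivery alone.
2. For a provisional estimate, keep only the depths both groups share and fit `length ~ group + depth + (1 + group | pup)`. Equal depth does not guarantee equal birthdate, and the scaffold might itself affect position.
3. For the reportable estimate, electroporate controls with GFP plus an inert 11 kb mCherry plasmid, matching the scaffold plasmid's molarity and its supercoiling on an uncut gel.
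4. Compare double-positive cells between conditions with Welch's t-test on the animal means.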